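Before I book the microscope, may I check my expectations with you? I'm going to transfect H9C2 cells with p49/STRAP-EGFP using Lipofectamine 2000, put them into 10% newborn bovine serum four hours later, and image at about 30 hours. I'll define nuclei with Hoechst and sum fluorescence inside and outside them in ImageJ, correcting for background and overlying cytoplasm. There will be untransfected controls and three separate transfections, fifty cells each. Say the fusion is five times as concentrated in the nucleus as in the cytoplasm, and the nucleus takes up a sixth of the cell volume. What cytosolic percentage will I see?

Summed fluorescence tracks the amount of protein, so each compartment contributes its concentration times its volume. The nucleus gives 5 × 1/6, and the cytoplasm gives 1 × 5/6, which is the same amount. Could imaging at 30 hours shift that? The fusion may still be accumulating, but a rise in both compartments cancels out of a percentage. Only redistribution would matter, and your fivefold figure already describes the cells when you image them, all at the same time point. With background and overlying cytoplasm corrected, you should see about 50% cytosolic, with some scatter between cells, even though the nuclei will look much brighter.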